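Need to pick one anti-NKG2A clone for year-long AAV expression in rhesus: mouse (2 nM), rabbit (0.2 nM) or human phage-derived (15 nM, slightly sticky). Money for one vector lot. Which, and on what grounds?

I would pick the mouse clone, with its variable domains unchanged on rhesus constant regions, provided its affinity holds for rhesus CD94/NKG2A. Such chimeras can express for many months without grafting or immunosuppression. The heavily mutated HIV antibodies known for provoking anti-drug antibodies can overstate the risk.

By simple monovalent binding, 90% occupancy needs about 0.3 µg/mL for the rabbit, 3 for the mouse and 20 for the human clone. Sustained levels can reach tens of µg/mL, so the mouse should suffice, and rabbit antibodies tend to be more mutated. The human framework is closest to rhesus, but stickiness tends to speed clearance, and human antibodies still provoke anti-drug antibodies in macaques.

Before paying for the lot, I would check that the mouse sequence is near germline, then test transiently expressed protein:

1. Confirm binding and the intended activity on primary rhesus NK cells from several animals.
2. Test rhesus NKG2C binding, since antibodies specific for human NKG2A can recognize both in macaques.
3. Confirm that the chimera retains its affinity, expresses well from the actual cassette, and is over 95% monomeric.

Use active rhesus IgG1 for depletion or a silenced Fc for blockade. Add the half-life-extending LS substitutions and three miR-142 target sites to limit expression in antigen-presenting cells, and give AAV9 intramuscularly.

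Switch to the rhesus-grafted rabbit clone if the mouse fails these checks, removing the extra kappa framework cysteine that would be left unpaired. I would choose the human clone only if both fail and it shows acceptable clearance in mice.

A full year against a target this abundant is uncertain, so dose two animals first and monitor anti-drug antibodies from week two. A small rise matters little unless antibody levels collapse and the effect fades.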